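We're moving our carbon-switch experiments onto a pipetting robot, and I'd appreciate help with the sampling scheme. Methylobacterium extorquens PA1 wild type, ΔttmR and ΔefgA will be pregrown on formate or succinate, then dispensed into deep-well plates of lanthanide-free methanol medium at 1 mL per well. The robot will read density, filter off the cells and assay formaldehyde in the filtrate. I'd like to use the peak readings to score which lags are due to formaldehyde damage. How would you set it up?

Keep the cells, and measure their internal formaldehyde and viability across the lag, with wild type on every plate. Filtrate would score both mutants as damaged. Coming from formate, ΔefgA does have twice the normal internal peak and loses viability, but ΔttmR is normal on both counts despite its high external level. Both also lag and release excess formaldehyde after succinate, so give that arm the same treatment.

Fill the wells at an OD600 of 0.2, allowing six wells per replicate per time point so that you can pool enough material. Keep methanol out of the precultures, since acclimated ΔttmR no longer shows clear excess release.

At each harvest, have the robot mix 100 µL of pooled culture with 100 µL of BacTiter-Glo and read luminescence after 5 minutes. This agrees with plating in PA1.

Transfer 5 mL of the pool to a tube and pellet it at 16,000 × g. Return the supernatant to the robot for the external reading. Suspend the cells in a small, logged volume of 25 mM Tris-HCl (pH 8.0) containing 150 mM NaCl. Run five bead-beating cycles of 1 minute, icing for 2 minutes after each, and centrifuge to clear.

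The robot can then add 50 µL of 34 mM Purpald to 50 µL of lysate, hold for 20 minutes, add 33 mM periodate and read at 550 nm. Include identically processed standards, plus one spiked lysate to confirm recovery.

Have your script compute internal concentration as lysate concentration × logged volume ÷ combined volume of the harvested cells. It should also estimate carryover as residual medium volume × external concentration, since a wet pellet brings outside formaldehyde with it.

Compare each mutant with wild type from the same preculture substrate. Score a raised internal pool with falling viability as evidence of toxicity, and score a high external reading alone as excess release.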